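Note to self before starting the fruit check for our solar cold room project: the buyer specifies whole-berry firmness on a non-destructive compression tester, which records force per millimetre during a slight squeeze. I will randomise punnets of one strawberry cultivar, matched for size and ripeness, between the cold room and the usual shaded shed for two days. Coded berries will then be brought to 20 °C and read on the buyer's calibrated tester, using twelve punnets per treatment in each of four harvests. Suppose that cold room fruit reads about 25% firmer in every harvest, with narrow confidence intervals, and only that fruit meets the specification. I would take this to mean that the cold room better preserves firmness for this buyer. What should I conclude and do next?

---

What does a slight squeeze actually measure in a strawberry? Force per millimetre is whole-berry stiffness, which reflects turgor and geometry as well as cell wall strength. Shed fruit could read softer simply because it has lost more water. That would matter if I were claiming slower wall breakdown, or substituting this reading for a puncture test. But the buyer defines firmness by this very measurement, so stiffness preserved by retaining water counts in full.

Cold fruit can read firmer just because it is cold, which would be an obvious way to flatter the room. Bringing both groups to 20 °C removes that explanation. Size and starting ripeness also affect the reading, but I am matching them within one cultivar and randomising the punnets. Any shrinkage or ripening after that is part of the storage effect I want to measure. Coding keeps the operator from favouring a treatment, and using the buyer's calibrated tester leaves no conversion between instruments to go wrong.

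Could drying in the cold room toughen the surface and pass for freshness? Over two days, I would expect water loss from such a thin-skinned fruit to lower its stiffness under gentle compression, so that would work against the supposed result. Could one lucky batch explain it? Berries in a punnet are not independent, but I have twelve punnets per treatment, and the same advantage appearing in four separate harvests is hard to blame on a few unusual ones.

I have no initial reading, so I cannot say how much of the harvest firmness remains. Randomisation still lets me say which storage leaves the fruit firmer. Likewise, having one room and one shed would limit a claim about cold rooms generally, but these are the two places I am choosing between.

If the results come out as supposed, I can confidently conclude that our cold room preserves this cultivar's firmness better over two days and meets the specification where the shed does not. I will run the check as designed and, on that result, store this buyer's fruit in the cold room.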